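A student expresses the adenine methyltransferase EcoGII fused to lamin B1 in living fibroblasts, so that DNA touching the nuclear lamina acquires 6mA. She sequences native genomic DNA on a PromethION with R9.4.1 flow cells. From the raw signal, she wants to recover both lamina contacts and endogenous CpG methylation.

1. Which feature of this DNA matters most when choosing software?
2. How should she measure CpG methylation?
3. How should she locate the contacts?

1. Lamina-contacting DNA carries 6mA close to its CpGs, altering their pore current. Under these conditions, Megalodon's all-context model calls CpGs poorly, although it reports both marks.
2. She should use Nanopolish or nanoHiMe, whose hidden Markov models tolerate nearby 6mA whether or not they represent it. Log-likelihood ratios ≥ 1.5 mean methylated, those ≤ −1.5 mean unmethylated, and anything between is discarded.
3. She should detect 6mA in its own pass, using nanoHiMe on roughly 50-bp windows, then match the results by read and coordinate.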